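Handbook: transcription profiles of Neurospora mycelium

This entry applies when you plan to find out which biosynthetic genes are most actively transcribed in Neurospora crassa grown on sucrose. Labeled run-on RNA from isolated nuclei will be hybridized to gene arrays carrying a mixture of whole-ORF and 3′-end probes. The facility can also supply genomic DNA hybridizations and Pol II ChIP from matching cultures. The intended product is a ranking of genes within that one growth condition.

In Saccharomyces cerevisiae growing exponentially in YPD, radioactive run-on signal on macroarrays falls with ORF length more steeply than Pol II ChIP signal, even after normalization to genomic DNA. Treat the same bias as an open possibility in Neurospora, where it would push long genes down a simple ranking.

1. Divide run-on signal by genomic DNA signal from the same arrays, and average replicates. This accounts for differences among spots.

2. Convert run-on and ChIP values to log2 and then to z-scores, so that their trends share a scale. Record the log2 run-on mean and standard deviation for later.

3. Group genes by probe design. A change of design can create a jump, and removing that jump alone leaves any slope within the groups.

4. Within each group, plot both assays' uncorrected scores against ORF length and fit a lowess curve to each, starting with a 20% span. Make this comparison now, because after correction the trends agree by construction.

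5. Read the plots. If the bias is present, expect the run-on curve to descend more steeply than the ChIP curve. If the curves agree, there is no excess to remove, so stop and rank the values from step 1.

6. Where run-on falls more steeply, calculate corrected z = run-on z − (run-on curve − ChIP curve), reading both curves at the gene's length in its own probe group. This removes the excess trend while preserving each gene's departure from others of its size.

7. Multiply by the recorded standard deviation, add the recorded mean and raise 2 to that power. This restores the run-on scale.

8. Keep both versions. Long genes might carry a larger share of arrested polymerases, which ChIP detects and run-on misses, in which case the correction overestimates them. Rank the biosynthetic genes by corrected value, and report every length-related conclusion with and without the correction.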